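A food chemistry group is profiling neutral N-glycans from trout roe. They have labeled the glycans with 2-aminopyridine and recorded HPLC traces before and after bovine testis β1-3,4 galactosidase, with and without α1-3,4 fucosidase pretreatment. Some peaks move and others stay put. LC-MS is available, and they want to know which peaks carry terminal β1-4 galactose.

Start from what produces a shift: galactose must be both present and cleavable. An unmoved peak therefore means either absence or resistance.

Fucose causes resistance in Lewis x, and fucosidase normally relieves it. But zebrafish egg antennae can carry a second galactose, linked β1-4 to the first. This cap resists the bovine enzyme and also blocks the fucosidase. Capped and galactose-free glycans can thus give identical negatives, even while ordinary standards digest. Whether trout make the cap needs checking.

Mass does not depend on cleavage, so begin there:

[M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.

Subtract three core mannoses and one galactose per antenna. Leftover hexoses could be caps, extra mannose or different branching, so seek a Hex2HexNAc1dHex1 antenna fragment by MS/MS.

Fragments leave linkage open. Establish it with a β1-4-specific galactosidase proven on known Galβ1-4Gal, authentic standards, or methylation analysis and NMR.

It follows that "present" requires linkage evidence, and "absent" requires exclusion by composition, structure or digests validated on capped and fucosylated antennae. Everything else is "resistant, unresolved."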